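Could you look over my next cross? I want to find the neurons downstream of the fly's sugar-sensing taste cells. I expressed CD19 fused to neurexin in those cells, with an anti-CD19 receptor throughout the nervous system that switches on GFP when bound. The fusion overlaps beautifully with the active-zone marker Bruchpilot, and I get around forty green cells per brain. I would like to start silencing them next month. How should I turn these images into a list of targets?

Hold off on the list. Neurexin fusions can label non-partners despite convincing active-zone enrichment, probably because ligand left on axon shafts triggers receptors at ordinary contacts. Choose your ligand with a test in which wrong answers are recognizable.

1. Add two candidates, with CD19's extracellular domain placed after neuronal synaptobrevin's transmembrane segment or at syndecan's amino terminus.
2. Express each ligand, including yours, in one olfactory receptor neuron class. Restrict the receptor, carrying neuroligin's intracellular domain, to projection neurons across many glomeruli, and use membrane-bound GFP.
3. Count green uniglomerular neurons whose dendrites lie outside the donor glomerulus. Reject any ligand that exceeds driverless controls. Score multiglomerular cells separately.
4. Check that the expected partners appear, and stain for receptor if they do not.
5. Repeat the taste experiment with the ligands that pass, reporting the fraction of hemispheres showing each cell.

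The evidence covers only a few glomeruli and results differ between labs, so check known non-partners in the taste circuit too. Confirm new targets by electron microscopy or paired recordings.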